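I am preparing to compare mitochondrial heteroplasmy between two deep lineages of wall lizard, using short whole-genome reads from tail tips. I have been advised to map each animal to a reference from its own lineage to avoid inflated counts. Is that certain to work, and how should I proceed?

No, it is not certain in lizards. In the donkey coding region, reads give far more mixed sites against the other clade's reference than against their own, and matched references largely remove the resulting false difference. Assume your comparison is at risk.

Place your lizards on a coding-region tree and choose a quality-checked reference near each lineage's root. Map a few per lineage to both with identical settings, counting sites where the minor base reaches 15%. Nearly unchanged counts let you keep the standard reference. Bias will show as fewer sites on each animal's own reference, in which case remap the whole collection by lineage before comparing.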